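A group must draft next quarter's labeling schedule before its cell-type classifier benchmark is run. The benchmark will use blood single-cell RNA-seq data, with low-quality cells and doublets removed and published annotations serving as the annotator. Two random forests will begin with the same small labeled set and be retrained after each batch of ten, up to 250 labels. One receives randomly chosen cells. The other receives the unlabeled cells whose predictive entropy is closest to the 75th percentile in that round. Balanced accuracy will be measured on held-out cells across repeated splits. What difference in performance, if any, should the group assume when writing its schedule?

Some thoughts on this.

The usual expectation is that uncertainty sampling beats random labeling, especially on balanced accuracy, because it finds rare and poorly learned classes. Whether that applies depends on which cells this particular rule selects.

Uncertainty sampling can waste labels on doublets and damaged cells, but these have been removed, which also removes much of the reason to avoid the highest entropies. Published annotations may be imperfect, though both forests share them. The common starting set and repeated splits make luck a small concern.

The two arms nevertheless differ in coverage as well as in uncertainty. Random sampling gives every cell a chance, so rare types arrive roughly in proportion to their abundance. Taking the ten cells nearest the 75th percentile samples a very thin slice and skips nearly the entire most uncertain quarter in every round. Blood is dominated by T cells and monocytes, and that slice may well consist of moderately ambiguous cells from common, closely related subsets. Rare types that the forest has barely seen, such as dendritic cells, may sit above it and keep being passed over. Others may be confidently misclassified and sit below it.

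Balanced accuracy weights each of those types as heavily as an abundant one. With ten types, leaving one unlearned costs up to ten points, which slightly better T cell boundaries are unlikely to repay. Random sampling spends about a quarter of its labels in the most uncertain quarter, while this rule spends almost none there. It gives up broad coverage without gaining the most informative cells, so it is more likely to lose than to tie.

Would retraining rescue it? Probably not. Removing ten cells from thousands barely moves the cutoff, and types that receive no labels have little reason to become less uncertain. Repeated splits would only measure the same bias more precisely.

The group should assume that selection at the 75th percentile will perform worse than random at 250 labels, and schedule no labeling savings. The size of the gap must come from the benchmark. Since doublets are already removed, I would add an arm that labels the ten highest entropy cells each round, and count on savings only if that arm beats random.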